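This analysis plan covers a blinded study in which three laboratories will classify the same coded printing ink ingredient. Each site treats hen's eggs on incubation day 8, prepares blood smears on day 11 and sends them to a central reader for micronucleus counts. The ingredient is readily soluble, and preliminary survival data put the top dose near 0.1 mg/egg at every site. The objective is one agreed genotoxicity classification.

Flat counts can arise when day-8 embryos die at doses too low to induce micronuclei, so all sites could agree on a false negative. Any negative capped by toxicity below 1 mg/egg will therefore trigger one day-9 application, with sampling kept on day 11. Crucially, sites will repeat range-finding beyond ten times their earlier limit and test up to the new one, since tolerance may rise roughly two- to tenfold. Evidence for that gain is sparse, so each site will verify it. Repeated dosing, which lacks a demonstrated detection advantage, will not be used.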